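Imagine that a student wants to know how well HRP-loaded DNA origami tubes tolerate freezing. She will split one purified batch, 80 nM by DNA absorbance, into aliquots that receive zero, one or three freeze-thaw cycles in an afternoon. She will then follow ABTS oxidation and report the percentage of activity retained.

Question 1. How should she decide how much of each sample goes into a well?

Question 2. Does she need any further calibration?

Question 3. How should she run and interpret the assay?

Answer 1. Most people would start by putting the same origami concentration in every well, and that is correct. For 8 nM in a final volume of 100 µL, she needs 10 µL of each 80 nM aliquot.

Answer 2. She does not. Extra calibration matters when loaded origami has to match or replace free enzyme. At equal molarity, the origami can be several times slower or faster, and the outcome differs from lab to lab. For that purpose she would check her own construct against free HRP-oligonucleotide, in her own buffer and substrate, and choose concentrations from the ratio of their rates per mole.

Her samples, however, all come from a single loaded batch. They begin with the same share of empty tubes and the same enzyme in the same surroundings. Whatever their activity relative to free HRP, that factor appears in both the numerator and the denominator of her percentage and cancels. Adjusting each treated aliquot to equal activity would erase the change she wants to measure.

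Answer 3. She should work through these steps.

1. Prepare at least three aliquots per treatment, keeping the unfrozen ones on ice.
2. After the final thaw, mix gently and transfer 10 µL of each to one plate. Include blanks containing 10 µL of storage buffer.
3. Start each well with 90 µL of the same buffered ABTS and peroxide mixture, and record absorbance over time.
4. Fit the early, straight part of each trace and subtract the blank slope. If the colour develops too quickly to fit, dilute all samples equally and repeat.
5. Calculate retained activity as 100 × treated slope ÷ mean unfrozen slope.

If the frozen aliquots match the controls within replicate scatter, she should report no detectable loss of activity. If they fall clearly below, she should report that drop as the cost of freezing and thawing.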